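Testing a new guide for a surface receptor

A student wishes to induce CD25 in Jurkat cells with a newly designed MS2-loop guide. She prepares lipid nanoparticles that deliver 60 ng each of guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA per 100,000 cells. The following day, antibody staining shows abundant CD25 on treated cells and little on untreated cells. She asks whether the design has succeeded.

The telling detail is the 60 ng of MPH mRNA, roughly a hundred times a suitable starting dose. Although MPH has no DNA-binding domain, an excess can activate a promoter without a targeting guide. The mechanism is unsettled, but the staining could occur even if her design were inactive.

For a total RNA mass T, begin with 0.443T of dCas9-VP64, 0.0035T of MPH and 0.554T of guide. Her 180 ng thus becomes about 80, 0.6 and 100 ng. These proportions have not been widely tested and must be checked by titration.

Encapsulate the components separately and vary MPH alone between 0.1 and 100 ng, adding a zero. Test a targeting guide, ideally a proven one, and a scrambled MS2-loop guide throughout.

Specific activation = % positive with targeting guide − % positive with scrambled guide.

Adopt the lowest MPH dose giving near-maximal specific activation with background close to untreated levels. Finally, co-encapsulate and titrate the total amount. Should background return, lower MPH first and test it alone. The new guide can then be judged fairly.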